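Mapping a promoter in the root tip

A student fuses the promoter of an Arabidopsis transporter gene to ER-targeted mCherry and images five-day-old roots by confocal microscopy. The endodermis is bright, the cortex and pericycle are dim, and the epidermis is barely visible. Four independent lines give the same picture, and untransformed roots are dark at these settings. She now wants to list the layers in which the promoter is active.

Counting every red layer may overstate the domain. Protein in the ER lumen generally stays in its cell, but this kind of construct can also yield free mCherry. At about 27 kDa, the free protein passes through plasmodesmata and forms a halo that resembles weak expression. Independent lines share the construct and can all share the halo, while untransformed roots test only autofluorescence. The most useful evidence is where the signal lies inside the dim cells.

1. Take thin confocal sections through the nuclei of the dim cells at high magnification. Set the exposure for those cells, even if the endodermis saturates.
2. Score each layer separately. A network with a ring around a dark nucleus is ER signal. A filled nucleus and cytoplasm indicate free protein. Haze that ignores cell boundaries suggests optical spillover.
3. Compare intensity with distance from the endodermis. Free signal that fades outward points to movement. Fading alone proves little, since transcription can also be graded.
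4. Assign expression only to cells with clear ER signal, remembering that daughter cells can inherit protein. Describe cells with only free signal as probably receiving mobile protein, with weak expression not excluded.
5. Drive ER-targeted CFP or YFP, or a bulky tandem fluorophore, from the same promoter. If the halo disappears at comparable sensitivity, it was probably an artifact. RNA in situ hybridization gives an independent test.

Prefer these alternative reporters for new boundary maps, and confirm that any functional protein given a tandem tag remains active.

The evidence for the halo comes from Arabidopsis roots and supplies no intensity cutoff or correction factor. Translation from an internal start codon and incomplete ER targeting are possible causes, so removing that codon is a plausible but unproven fix. The halo may be negligible with weak promoters or symplastically isolated cells, and it should not be assumed for every ER reporter.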